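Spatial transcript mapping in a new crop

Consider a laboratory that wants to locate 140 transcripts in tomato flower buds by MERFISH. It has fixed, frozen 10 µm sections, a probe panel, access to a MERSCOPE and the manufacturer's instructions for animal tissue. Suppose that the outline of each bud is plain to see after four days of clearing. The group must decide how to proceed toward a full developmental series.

Animal protocols treat transparency as the end of clearing, but that rule can reject usable plant material. Fixed, frozen 10 µm sections of young wheat inflorescences stay visible for days and nevertheless give good MERFISH data. That finding is not established for tomato buds, so the next step is one pilot run on the visible sections.

The wheat routine provides a starting point. Mount spare sections, as capture varies. Inspect autofluorescence in the DAPI channel, photobleach in 70% ethanol for 3–8 hours, and reinspect at matching settings. Hybridize and embed, then digest for one day at 47 °C in clearing buffer with proteinase K. Continue without enzyme at 37 °C for one to four days. On the imaging day, bleach a further 3 hours if background is still high, stain with DAPI and PolyT, confirm nuclear staining, and image.

Next, divide total gene detections by the number of gene barcodes, and total blank detections by the number of blank barcodes. Blanks target no RNA and so estimate false detections. If the expected genes stand far above the blanks, detection works without transparency, and the developmental series should go ahead.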